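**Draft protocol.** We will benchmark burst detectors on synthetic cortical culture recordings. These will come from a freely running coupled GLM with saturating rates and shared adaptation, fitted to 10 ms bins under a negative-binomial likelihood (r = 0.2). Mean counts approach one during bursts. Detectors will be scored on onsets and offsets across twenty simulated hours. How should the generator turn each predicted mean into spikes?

**Comments.** Each random draw becomes input to the next, so this choice shapes the dynamics. Where positive feedback has levelled off, surges achieve little, but lulls can break the cycle.

Here the lulls are runs of empty bins, which the obvious choice, Poisson, would make much rarer. You could end up favouring detectors suited to unrealistically long events.

The extra negative-binomial noise probably serves chiefly to stop bursts. Without it they still start often, but drag on, while a Poisson refit would leave you very few to detect. Please specify:

1. For every electrode and bin, independently draw g from Gamma(shape 0.2, scale 5).
2. Sample a Poisson count with g times the predicted mean, and feed it back.
3. Before scoring detectors, compare simulated burst durations, sizes, intervals and activation order with the recording.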